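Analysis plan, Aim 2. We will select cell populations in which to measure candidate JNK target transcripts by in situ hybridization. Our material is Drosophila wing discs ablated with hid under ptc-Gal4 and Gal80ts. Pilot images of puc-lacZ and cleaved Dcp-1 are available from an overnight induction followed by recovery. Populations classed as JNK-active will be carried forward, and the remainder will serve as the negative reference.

The usual approach is to classify cells after a strong overnight ablation, but cells far into apoptosis lose the reporter and would wrongly enter our negative reference. Fixing directly after a short pulse also fails, because the reporter trails caspase activation by hours. We will therefore classify cells in new discs given 6 h at 30 °C and then 6 h at 18 °C, when both dying cells and survivors should be labeled. This schedule is provisional. We will lengthen recovery if the reporter remains at baseline, and shorten induction if only survivors stain.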